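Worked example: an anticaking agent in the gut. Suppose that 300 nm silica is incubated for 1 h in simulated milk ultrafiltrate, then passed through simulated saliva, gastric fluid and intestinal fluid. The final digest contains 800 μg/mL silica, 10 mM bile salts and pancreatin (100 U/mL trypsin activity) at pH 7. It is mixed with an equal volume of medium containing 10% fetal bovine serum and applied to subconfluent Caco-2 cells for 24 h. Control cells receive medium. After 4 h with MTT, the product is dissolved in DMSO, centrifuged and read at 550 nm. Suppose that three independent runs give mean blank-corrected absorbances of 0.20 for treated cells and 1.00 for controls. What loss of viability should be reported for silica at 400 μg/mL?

The absorbance measures formazan made by metabolically active cells remaining in the well. A ratio of 0.20 to 1.00 therefore means 80% less MTT reduction, whether through death, detachment or suppressed metabolism. Assigning that loss to silica requires everything else in the treatment to be approximately harmless.

After the twofold dilution, treated cells receive 400 μg/mL silica, but also 5 mM bile salts, pancreatin at a nominal 50 U/mL trypsin activity, and half-strength medium with 5% serum. The controls experience none of these changes. Bile salts are detergents that can damage membranes at millimolar concentrations, while pancreatic proteases detach cells, which are then discarded with the medium. Serum binds some bile salt and inhibits some protease, but 5% cannot be relied upon to neutralise this load. Subconfluent Caco-2 cells, lacking a mature barrier and protective mucus, are particularly vulnerable over 24 hours. A digest containing no silica could plausibly give 0.20 by itself.

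Silica might also interfere optically or retain formazan. However, DMSO extraction and centrifugation should remove most particle scattering, which would raise the reading anyway, and dye retention is unlikely to explain a fivefold fall. Subtracting a blank corrects background colour but cannot correct injury caused by the digest.

No silica-specific loss of viability can be reported from these data. The supportable statement is that the complete silica-containing digest reduced the MTT signal by 80% relative to medium, with the digestive components likely responsible for much or all of it. The necessary control is a silica-free preparation taken through the same ultrafiltrate, digestion and dilution steps. If that control is strongly toxic, normalising to it will leave too little signal to be informative. The digest should then be diluted, or its bile and enzyme activity reduced, until the control is well tolerated, and silica retested against that matched control at a stated final concentration.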